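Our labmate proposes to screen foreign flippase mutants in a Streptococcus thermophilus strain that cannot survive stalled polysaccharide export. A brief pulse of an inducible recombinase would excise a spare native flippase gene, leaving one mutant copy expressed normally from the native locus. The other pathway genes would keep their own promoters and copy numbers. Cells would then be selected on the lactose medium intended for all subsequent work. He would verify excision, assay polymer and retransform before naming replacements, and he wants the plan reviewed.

The inducible step deserves a glance, because selection can mislead when an inducer controls entry into the pathway. Most Cps23BJ flippase variants obtained that way in pneumococcus do not support growth once entry is native.

Here the inducer only triggers removal of the spare gene. Colonies must then grow with native entry, normal flippase expression and dosage, and the final medium, so they already face the relevant test. His polymer assay and retransformation cover the remaining concern about suppressors. He should run the plan as written and name the confirmed hits as replacements.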